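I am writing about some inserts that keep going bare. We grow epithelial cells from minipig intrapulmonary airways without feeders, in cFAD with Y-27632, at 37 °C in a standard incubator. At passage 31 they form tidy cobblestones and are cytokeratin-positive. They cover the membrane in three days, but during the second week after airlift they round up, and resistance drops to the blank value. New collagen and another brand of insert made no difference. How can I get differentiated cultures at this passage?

The likeliest cause is the oxygen your cells experienced in their flasks. Prolonged expansion at about 21% O₂ leaves pig airway cells with normal appearance and markers, yet they seldom survive differentiation. Why is unknown, though they may cope poorly with the change to serum-free medium. Putting these inserts in low oxygen or adding Y-27632 will not recover them, so I would rebuild the stock.

First, obtain fresh tissue and grow the cells at 2% O₂ from the day of isolation. This is the essential change. Use a humidified 37 °C incubator supplied with 5% CO₂ and nitrogen for the remainder. An early frozen vial is a less certain fallback, because the onset of the defect has not been mapped.

Second, retain collagen I and your cFAD, checking that it contains three parts DMEM to one part F12, the standard supplements, 10% serum and 10 µM Y-27632. The population may look mixed until passages 10 to 13. Put vials away every few passages.

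Third, seed at 200,000 cells/cm² and airlift at confluence, two to four days later. Move the plates to your standard incubator now, and include Y-27632 in the differentiation medium beneath the membrane. Ambient oxygen with continued inhibitor gives the most dependable layers from low-oxygen stocks.

Finally, test each animal's cells at the passage you plan to use, alongside inserts lacking inhibitor, for no less than three weeks. Track (insert ohms − blank ohms) × membrane area, paying particular attention to the second week. Resistance can remain above 1,000 Ω·cm², but you still need individual stains for cilia and mucins. Expect more modest differentiation than young cells give.

Late-passage cultures vary, and this advice rests on few replicates, so let those pilots decide when you scale up.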